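An empty ring around an antibiotic seems to say that no bacterium on the plate is resistant. With sulfonamides, that reading is unsafe at the usual two days. Resistant mutants creep along under the drug, and you need about a week to count them.

Or mix a TANGO2 protein with heme, the pigment it binds. Within the first hour you may see no binding signal, since it can need several, possibly because the heme is in an unfavourable form. Each assay can end before its answer arrives. Now try this one.

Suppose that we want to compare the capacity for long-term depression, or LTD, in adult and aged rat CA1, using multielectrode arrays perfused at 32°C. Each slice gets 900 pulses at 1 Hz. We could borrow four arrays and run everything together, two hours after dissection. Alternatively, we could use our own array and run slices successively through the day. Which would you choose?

Running everything together looks fair, but it stakes the comparison on one deadline. Until enough time passes, slow and incapable give the same reading. Our aged slices may be those hidden colonies, and we would underrate them. Notice one difference: we must postpone the stimulus, and not simply watch for longer.

In cooler, conventional recordings, this LTD emerges over hours after slicing, later in aged rats, so matched groups can show a gap that subsequently closes. At 32°C we can only suspect the same. So choose successive runs, spanning roughly two to eight hours, and plot LTD against time for each age. Aim the definitive trains at 5–7 hours, moving that window if either curve is still climbing.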